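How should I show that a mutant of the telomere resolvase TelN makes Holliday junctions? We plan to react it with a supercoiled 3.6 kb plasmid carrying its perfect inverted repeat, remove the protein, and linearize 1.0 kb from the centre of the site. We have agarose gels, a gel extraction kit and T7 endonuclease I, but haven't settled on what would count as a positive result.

Best answer: Your junction would have the same sequence in all four arms near the crossover, whereas the standard diagnostic pattern describes junctions whose arms differ. An enzyme that normally cuts one opposing pair of strands may cut both pairs when they look alike, although that explanation is unproven.

Two cuts would give you 3.6, 5.2 and 2.0 kb. Four would give 2.6 and 1.0 kb, just as ordinary telomere resolution does, so you could dismiss a real junction.

With hyperactive mutants of the related enzyme TelA, T7 endonuclease I does reduce such junctions mainly to single arms, even in mild digests, and making the centre asymmetric doesn't reliably stop it. For TelN this is only a suspicion, so build a test that accepts either pattern.

Purify each slow species and digest it separately, starting with 3 units for 10 minutes at 30 °C. Alongside, run purified junction without nuclease, and unreacted linear plasmid with nuclease. Provided that neither control contains arms, count conversion to 2.6 and 1.0 kb as consistent with a junction, even if the three textbook bands are faint.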